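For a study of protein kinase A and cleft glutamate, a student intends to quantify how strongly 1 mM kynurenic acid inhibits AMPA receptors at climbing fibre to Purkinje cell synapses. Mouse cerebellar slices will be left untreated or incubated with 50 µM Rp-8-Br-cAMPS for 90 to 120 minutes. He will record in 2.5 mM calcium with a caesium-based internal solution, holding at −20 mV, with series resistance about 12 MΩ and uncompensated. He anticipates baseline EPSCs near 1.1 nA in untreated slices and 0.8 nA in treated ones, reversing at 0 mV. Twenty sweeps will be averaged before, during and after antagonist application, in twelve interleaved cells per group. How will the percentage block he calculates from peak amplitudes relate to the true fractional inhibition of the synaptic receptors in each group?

Peak current tracks receptor conductance only if the driving force stays constant. Here the nominal driving force is just 20 mV. Passing 1.1 nA through 12 MΩ loses 13.2 mV, or 66% of it, while 0.8 nA loses 9.6 mV, or 48%. The currents look modest, but the errors are large. As kynurenate reduces the conductance, the voltage error shrinks and the driving force recovers, hiding part of the inhibition.

In a simple steady-state approximation, current is gV/(1 + gRs), where g is synaptic conductance, V the nominal driving force and Rs the series resistance. If f is the fraction of driving force lost at baseline and b the true inhibition, the measured block is b(1 − f)/(1 − bf). A true 50% inhibition would read as roughly 25% in untreated cells and 34% in treated cells. A true 70% would read as roughly 44% and 55%. Membrane capacitance and dendritic resistance make these figures approximate, but do not remove the problem.

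The unequal bias matters because less cleft glutamate should allow greater block by this rapidly dissociating competitive antagonist. The smaller treated EPSCs produce an extra ten or so percentage points in that same direction even if receptor inhibition is identical. Interleaving and averaging cannot remove this.

The calculated block will therefore substantially underestimate true inhibition in both groups, more severely in untreated slices, and could falsely suggest that inhibiting protein kinase A lowers cleft glutamate. He should use lower-resistance pipettes and compensate by 80% or more, bringing the residual resistance to about 1 MΩ, and recheck the error because the currents will grow. A submaximal dose of slowly dissociating NBQX, matched for block, should inhibit both groups equally if the clamp is adequate. Existing measurements of block B can be roughly corrected cell by cell using b = B/(1 − f + fB).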